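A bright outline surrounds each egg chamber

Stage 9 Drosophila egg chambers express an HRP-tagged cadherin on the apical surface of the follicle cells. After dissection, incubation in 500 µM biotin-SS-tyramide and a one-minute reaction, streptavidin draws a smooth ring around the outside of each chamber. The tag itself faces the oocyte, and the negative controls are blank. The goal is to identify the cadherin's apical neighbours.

The ring is probably basement membrane labelled by excess radicals, which blank controls cannot rule out. Lower the substrate through 50, 40, 20 and 10 µM, keeping 30 minutes of loading and one minute with 1 mM peroxide. Expect to need the bottom of that range. Alternatively, stop the reaction after 15 seconds. Image tag and biotin across the whole epithelium, and proceed only when their peaks coincide and the signal is reproducible. Titrate afresh for another compartment or for whole ovaries, where 40–80 µM is a starting range.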